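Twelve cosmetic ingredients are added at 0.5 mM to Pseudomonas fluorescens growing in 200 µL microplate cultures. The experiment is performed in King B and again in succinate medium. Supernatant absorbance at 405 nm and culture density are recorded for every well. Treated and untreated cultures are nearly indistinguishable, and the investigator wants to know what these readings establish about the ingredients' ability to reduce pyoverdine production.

Absorbance combines pigment with background, and more cells make more pigment. Production is therefore estimated as P = (supernatant absorbance − matching blank) / density, using ingredient-only blanks for treated cultures. The effect is R = P(treated) / P(control).

As a simple model, let cells have production capacity C, let the vessel impose a ceiling L, and let treatment leave a fraction f of capacity. Then R = min(fC, L) / min(C, L).

Whenever L is below fC, R equals 1 despite inhibition. Poor oxygen supply in wells could impose such a ceiling in both media, and replication would not lift it. Recovering f requires raising L.

Accordingly, retest all twelve ingredients in one of those media, using 5 mL in 50 mL flasks at 180 rpm beside matched plates. Give each format solvent controls and at least three biological replicates, and sample comparable growth phases. Claim no substantial effect only when both confidence intervals for R exclude meaningful change. Otherwise, report both formats and run dose responses wherever an effect appears.

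The model is illustrative, and oxygen's role is unproven. Varying fill volume in identical flasks helps test it.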